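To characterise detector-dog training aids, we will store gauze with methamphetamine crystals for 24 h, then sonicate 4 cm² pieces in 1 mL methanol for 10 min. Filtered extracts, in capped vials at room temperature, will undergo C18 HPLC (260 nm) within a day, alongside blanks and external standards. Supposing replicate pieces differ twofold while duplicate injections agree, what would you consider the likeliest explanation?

Let's start with where the variation enters. Duplicate injections sample the same extract, so their agreement largely clears the injector and detector. We need something that differs between pieces or between their vials.

Could the wait do it? To double a concentration by evaporation, we would have to lose 0.5 mL of methanol, about 400 mg. Saturating a millilitre of headspace takes only about 0.2 mg, so we would need a badly leaking cap and would see the level fall. Degradation would require a half-life of about a day or less in some vials but not others, whereas methamphetamine is a robust amine that keeps well in methanol. For adsorption, a few square centimetres of wall hold roughly a few tenths of a microgram as a monolayer. Quantifying this weak absorber at 260 nm generally takes micrograms per millilitre or more, and methanol discourages sticking. None of these comes close to twofold.

Next we can ask whether extraction runs out of capacity. A millilitre of methanol dissolves many milligrams of the drug, and ten minutes of sonication should reach thin, wetted cotton fibres. Liquid left in the gauze reduces the volume we collect without changing its concentration. Recovery may vary a little, but is unlikely to vary twofold between identically treated pieces.

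Now we compare loading. The crystals are normally the barely volatile hydrochloride, so transfer depends heavily on contact and adhering dust. One grain 0.3 mm across weighs roughly 30 µg, enough to change a small piece's load substantially. Folds, distance from the crystals and the amount of fibre in each cut add further differences.

Our likeliest explanation is therefore real, uneven loading of the gauze. We should report that spread, weigh the pieces and standardise their contact with the crystals, and extract whole aids when we need the total per aid.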